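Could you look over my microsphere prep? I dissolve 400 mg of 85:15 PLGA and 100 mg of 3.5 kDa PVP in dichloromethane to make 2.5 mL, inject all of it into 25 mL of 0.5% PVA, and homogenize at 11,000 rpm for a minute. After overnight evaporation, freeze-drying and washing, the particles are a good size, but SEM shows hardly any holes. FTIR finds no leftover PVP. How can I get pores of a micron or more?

Keep your solution as it is, but inject only 0.5 mL per 25 mL bath. You are running at 10% oil to water, and your 80/20 blend loses most of its pores from about 3% onward. Aim for 2–2.5%. Your clean spectrum shows that the PVP has gone, but it cannot show that it left pores behind.

First, divide one preparation among four 25 mL baths, using 0.375, 0.50, 0.625 and 0.75 mL. These span 1.5–3%, a worthwhile check because the optimum is narrow and the evidence for it is slim. Don't cut back to 0.25 mL to keep all the dichloromethane soluble. The optimum is somewhat above the estimated saturation of 1–1.5%, and at 1% you should expect submicron pores.

Second, process all four as you do now, and compare pore diameters on several particles from each.

Third, if you want larger pores, stay at 2% and switch to 70/30 PLGA/PVP.

To use the whole 2.5 mL, run five baths at 0.5 mL each. One larger bath would change the mixing, so you would need to recheck the ratio.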